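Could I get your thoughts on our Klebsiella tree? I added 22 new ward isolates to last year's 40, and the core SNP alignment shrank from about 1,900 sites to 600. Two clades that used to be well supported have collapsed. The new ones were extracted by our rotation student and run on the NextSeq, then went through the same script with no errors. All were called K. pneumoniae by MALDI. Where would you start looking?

I'd start with missing data per isolate. If your script keeps only sites called in every sample, one or two poor genomes can remove most of the alignment, including the SNPs supporting those clades, without raising an error.

Rank all 62 by the percentage of Ns and gaps before core filtering (core.txt has the counts if you use Snippy). Then check the worst for these causes, likeliest first:

- Low or uneven coverage leaves sites below the calling threshold. Look for depth under about 30× or noticeably less of the reference covered than last year. Top up good libraries, and re-extract where DNA yield was poor, as it can be with mucoid isolates. If your script runs SKA2 on reads, its default minimum k-mer count of 5 discards real sites at low depth, so first try rebuilding with a `--min-count` chosen using `ska cov`.
- Mixed cultures or contaminated DNA produce ambiguous calls that get masked. Look for mixed alleles, assemblies well over 6 Mb or a second organism in Kraken2, and repeat those from a single colony.
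- A different lineage or species shares less sequence with the rest. MALDI can report K. variicola and K. quasipneumoniae as K. pneumoniae, although these would usually add SNPs unless your filters remove them. Kleborate will give you species and ST. Your original 1,900 sites suggest a single lineage, so analyse any outsiders separately with their own close reference.

To confirm, rerun the original 40 alone, which should return about 1,900 sites. If it doesn't, check whether the reference or software versions have changed. Then add each new isolate individually and see which ones make the count fall. If all 22 cost you sites, look for a batch problem, particularly adapter read-through or NextSeq poly-G tails, both of which fastp can trim.

While you wait for repeats, drop the failures and rebuild using sites called in at least 95% of isolates. The clades should return if missing data was responsible. If the sites recover but support doesn't, run Gubbins on the whole-genome alignment to check for recombination. Tell infection control that excluded isolates are unresolved, so nobody reads their absence as being unrelated.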